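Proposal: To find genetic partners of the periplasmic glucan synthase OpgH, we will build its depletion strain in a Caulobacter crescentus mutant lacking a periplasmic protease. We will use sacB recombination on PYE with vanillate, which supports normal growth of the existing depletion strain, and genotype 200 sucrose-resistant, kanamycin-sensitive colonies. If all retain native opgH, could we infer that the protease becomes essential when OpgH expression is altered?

Review: Spontaneous sacB inactivation is the familiar hazard, but requiring kanamycin sensitivity removes those colonies.

However, the evidence would be an absent strain, and the procedure itself may cause that absence. Changing a protective function can make cells unrecoverable during selection in an environment where they would later thrive.

OpgH depletion strains can fail to emerge in PYE even with the protease intact, probably because low osmolarity taxes an envelope with altered glucan synthesis. You could thus claim a genetic interaction where none exists, and 200 colonies would offer no protection against that error.

These strains should be constructed in M2G with inducer, regardless of their later health in PYE. Please specify M2G with 0.5 mM vanillate for all liquid and plate steps, allowing three to five days per plating at 30°C. Build the depletion in the protease-positive parent alongside, and begin with about 24 colonies from each. Follow up an interaction only if that parent yields deletants in M2G and the protease mutant does not.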